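A calcium imaging frame can lump together 60 ms of spikes, always from the same few neurons. According to my reading, that combination makes multistep regression understate how strongly activity propagates, and more so with fewer cells. Two equivalent brains can look different unless compared at one adequate cell count.

What I take from this is that an estimate can depend on how much material each subject supplies, quite apart from the property it is named for.

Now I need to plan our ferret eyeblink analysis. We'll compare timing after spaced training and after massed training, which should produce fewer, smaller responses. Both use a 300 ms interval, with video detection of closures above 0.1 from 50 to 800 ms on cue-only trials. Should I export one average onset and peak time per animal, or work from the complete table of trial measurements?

The massed group will supply less learned blinking, much as a sparse recording supplies fewer neurons. In mice, small movements with random timing get over 0.1 and loom larger in a poor learner's data. I suspect ferrets are similar. If so, massed training would push both latencies toward 425 ms, and I'd wrongly say that it impairs timing.

Equalizing counts won't carry over from the imaging case, because a random subset of trials retains the same expected share of twitches. I need to compare at equal response size.

That means the complete table. I'll put trial amplitude into the main onset and peak models, together with schedule and session, and random effects for ferret and session within ferret. Plotting amplitude against latency should reveal whether small movements really are scattered and whether the groups overlap in size. I'll show estimates with and without adjustment, and trust a delay that remains among similarly large blinks.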